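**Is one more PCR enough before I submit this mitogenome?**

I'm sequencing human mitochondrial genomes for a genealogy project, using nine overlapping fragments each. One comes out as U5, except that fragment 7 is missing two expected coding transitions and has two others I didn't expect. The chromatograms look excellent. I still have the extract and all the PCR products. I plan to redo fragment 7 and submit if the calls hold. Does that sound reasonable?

**Best answer:** Redo at least one of the U5 fragments too. Since mtDNA doesn't recombine, oddities bunched in one fragment suggest mixed-up samples. Fragment 7 is probably the foreign one, but it might be the only one from your participant. Then it would repeat beautifully, and you'd submit a genome that mostly belongs to someone else.

1. List every difference from the reference, noting extra and missing variants relative to the best-fitting U5 branch.

2. Look for a second lineage explaining them, including among your lab's other samples. See whether the switch follows the fragment boundaries.

3. Score the conflicts. Coding transversions and indels get 3, ordinary coding transitions 2, coding hotspots and ordinary control-region changes 1, control-region hotspots 0.5, and unstable control-region repeat lengths 0. Leave out private variants, total the conflicts against each lineage, and keep the smaller sum. Investigate from 3, and strongly suspect a mosaic at 6. These cutoffs have had limited testing, so let the bench work decide. Low scores can miss swaps involving short fragments, close relatives or poorly known lineages.

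4. **Go back to the extract for both sides.** Amplify and sequence all of fragment 7, including overlaps, and at least one majority fragment at sites that tell the lineages apart. Check every fragment if you can spare the DNA. Your stored products would just repeat any swap.

5. Classify each new fragment by itself. If 7 becomes U5 and the majority stays U5, replace all of 7. If 7 holds and the majority changes, resequence everything. If both reproduce and fit one lineage, accept the private variants. If two lineages remain, look into contamination or nuclear copies.

6. Check the finished assembly for expected markers and matching raw reads in the overlaps. Don't patch single sites, which can hide a larger exchange. Finally, search the batch for the donor, including near-identical genomes, and check it for a reciprocal swap.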